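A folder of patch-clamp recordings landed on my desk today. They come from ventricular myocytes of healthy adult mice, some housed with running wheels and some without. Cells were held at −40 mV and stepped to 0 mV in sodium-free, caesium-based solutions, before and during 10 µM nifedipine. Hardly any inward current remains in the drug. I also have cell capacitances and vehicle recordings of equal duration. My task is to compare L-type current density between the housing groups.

My first thought is to subtract the nifedipine trace from its baseline. Before doing so, I should ask whether drug sensitivity really identifies the channel family here.

It can fail to do so in spontaneously active tissue containing Cav1.3 and T-type channels. Cav1.3 may escape a dose that silences Cav1.2, while some dihydropyridines also reach T-type channels. That is when I would want concentration curves for several compounds and a selective T-type inhibitor.

These are adult ventricular cells clamped at −40 mV. Their L-type current runs essentially through Cav1.2, and the holding potential would inactivate any T-type channels while favouring dihydropyridine binding. Neither source of ambiguity applies, so ordinary subtraction will do.

For each cell, I will measure the peak of the difference current and divide it by capacitance to obtain pA/pF. The vehicle recordings will tell me how much rundown occurs over the same interval. Then I will calculate one mean per mouse, compare runners with sedentary animals, and label the result as L-type current density.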